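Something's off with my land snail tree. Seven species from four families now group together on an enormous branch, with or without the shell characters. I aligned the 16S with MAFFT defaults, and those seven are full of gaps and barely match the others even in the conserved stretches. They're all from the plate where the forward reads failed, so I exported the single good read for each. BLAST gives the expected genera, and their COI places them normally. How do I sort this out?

Those seven 16S sequences are almost certainly in the wrong orientation. With the forward reads gone, you exported reverse reads, which need reverse complementing, a step normally handled during assembly. MAFFT doesn't check direction by default, so the seven match one another and little else, producing that enormous branch. BLAST searches both strands, which is why it still finds the right genera.

To confirm, BLAST one of them alongside a well-behaved sequence using the option to align two sequences. A strand result of Plus/Minus settles it.

Go back to the seven chromatograms, trim the primers and poor ends, and check doubtful calls, since there's no second read to catch errors. Reverse complement them, making sure your editor does both operations, and replace the old versions. Then strip all gaps from the whole dataset and realign from scratch. L-INS-i is a good choice for a typical 16S fragment. Alternatively, add --adjustdirectionaccurately to the MAFFT command, with a correctly oriented sequence first in the file. MAFFT prefixes the names of flipped sequences with _R_, so remove that before concatenating or they won't match their COI and shell entries.

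The conserved stretches should now line up. Run a quick 16S tree before rebuilding the combined matrix, and check that the seven separate into roughly their COI positions on ordinary branches. Redo any alignment trimming, partition boundaries and model selection, because these were based on the faulty alignment.

If one still misbehaves, look for a noisy tail or overlapping peaks, particularly after a long run of A or T. Keep only the clean portion and code the absent ends as missing, especially if you score gaps as characters. If little survives, resequence it with fresh forward primer, or let COI and the shells place that species for now. Check any other single reads from that plate too, and leave the direction option in your script for future batches.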